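When you silence neurons with the ivermectin-gated GluCl channel and measure sleep, the drug can change sleep by itself. In male DAT-Cre mice with no functional channel (given only the β-subunit virus in the ventral tegmental area), ivermectin at 10 mg/kg i.p. increases wakefulness and reduces NREM and REM sleep. The usual comparison of ivermectin with vehicle in channel-expressing mice would count this as silencing. It could make neurons look sleep-promoting, or hide a wake-promoting role.

This happens because ivermectin at that dose disturbs sleep without needing GluCl. At 5 mg/kg, β-only mice show no detectable sleep change over 48 hours. Mice with both α and β subunits given 5 mg/kg at lights-on spend less of the dark phase awake on days two to four, because the targeted midbrain dopamine neurons are silenced. At 2.5 mg/kg, even mice with both subunits show no detectable sleep change.

1. Start at 5 mg/kg i.p. rather than 10 mg/kg, and screen the dose in β-only mice, recording EEG/EMG from 24 hours before dosing.
2. Give both β-only and two-subunit mice vehicle and then ivermectin, in equal volumes at the same circadian time. Record both groups for four days, since a clean first 48 hours does not cover the whole phenotype.
3. Examine the controls. A shift resembling your phenotype means the drug could explain some or all of it, and an opposite shift could hide part of it. If you see no shift, check that the confidence intervals exclude an effect as large as yours.
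4. Estimate the silencing effect as the ivermectin-minus-vehicle difference in two-subunit mice minus the same difference in controls, and test the group × treatment interaction.

These doses apply to male DAT-Cre mice crossed with C57BL/6J, with optGluCl in the ventral tegmental area and ivermectin in propylene glycol. Check first in females and with other strains, cell types, channel variants, vehicles, routes or repeated dosing.

The usual vehicle comparison is still reasonable once your dose leaves controls unchanged in the same assay and time window. If all you have is more wakefulness and less sleep at 10 mg/kg than with vehicle, don't attribute it to the neurons yet. Repeat at 5 mg/kg with β-only controls.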